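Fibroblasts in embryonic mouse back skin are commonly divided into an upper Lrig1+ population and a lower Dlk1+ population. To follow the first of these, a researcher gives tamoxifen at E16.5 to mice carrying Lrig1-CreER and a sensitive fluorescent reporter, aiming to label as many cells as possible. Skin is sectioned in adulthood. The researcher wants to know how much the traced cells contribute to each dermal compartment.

Question 1. Where should the researcher expect to find label?

That depends on labelling efficiency, which should be established in a pilot litter because dose alone does not fix it. Sparse induction marks mainly arrector pili and dermal papilla. Efficient induction marks these along with papillary dermis, abundant dermal sheath cells and fibroblasts in the reticular dermis. The adipocyte layer remains mostly negative, apart from occasional Sca1+ cells. Predicting an unlabelled reticular dermis from the two-lineage model therefore misses a whole layer, and rejecting animals for reticular label discards valid data. Leakiness is judged from uninduced animals.

Question 2. How should the sections be scored?

Within each animal and compartment, the labelled fraction equals the number of reporter-positive PDGFRα+ cells divided by the number of all PDGFRα+ cells. Sheath cells are recorded separately from fibroblasts between follicles, and mature adipocytes separately from adjacent stromal cells. Deep labelled cells are checked with Sca1, as adults no longer express Dlk1 protein. CD26 can mislead because it marks papillary fibroblasts in newborns but most reticular fibroblasts in adults. Animals must also share a hair cycle stage, since few fibroblasts express Lrig1 in telogen whereas almost half do in anagen.

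Question 3. What can be concluded from labelled cells in the deep dermis?

By themselves, they demonstrate neither migration nor a change of fate. They might come from recombination in weakly expressing cells or from later mixing, and the cause remains unknown. Separating the lineages calls for a parallel Dlk1-CreER trace at E16.5, which should remain in the lower dermis of adult telogen skin. Attributing deep label to a treatment calls for identically induced vehicle controls. The expected pattern is based on limited adult material, with no controlled dose series, and perturbations can change it. The researcher should therefore measure the reticular fraction directly, above all when extending the work to younger skin.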